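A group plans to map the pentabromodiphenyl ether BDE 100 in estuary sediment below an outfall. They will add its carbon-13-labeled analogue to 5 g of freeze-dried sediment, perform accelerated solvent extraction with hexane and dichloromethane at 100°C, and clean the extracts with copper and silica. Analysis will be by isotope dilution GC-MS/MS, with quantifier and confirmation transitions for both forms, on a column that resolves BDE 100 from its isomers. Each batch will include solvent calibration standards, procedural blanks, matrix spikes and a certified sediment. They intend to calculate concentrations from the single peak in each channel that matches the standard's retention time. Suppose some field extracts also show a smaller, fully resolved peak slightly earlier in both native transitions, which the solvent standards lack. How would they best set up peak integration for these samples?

A peak that appears in both native transitions probably belongs to something closely related to BDE 100. Sediment below an outfall can hold several pentabrominated congeners, which share precursor masses and fragment alike, so I would not be surprised to find one that the solvent standards lack. What matters for integration is whether any of that earlier signal could be BDE 100 itself.

Could the matrix be splitting one compound into two peaks? A dirty inlet or poor focusing can do that, but the labeled analogue is in the same injection and would split in the same way. The extra peak is described only in the native channels. Carbon-13 substitution barely changes retention, so native BDE 100 cannot plausibly run ahead of its label as a separate peak. The label also marks the right position if the matrix shifts retention slightly.

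Could the neighbor distort the measurement even though it is a different compound? Overlap would add area to the target, but these peaks are fully resolved, so each has its own baseline. Something else hidden directly beneath BDE 100 is always conceivable, yet the column separates its isomers, the confirmation ratio tests for unrelated interferences, and the certified sediment checks accuracy in a real matrix. The procedural blanks will show whether the extra compound comes from the laboratory, although its origin does not affect which area belongs to BDE 100.

Summing the two peaks would therefore overstate concentrations, and because only some extracts contain the second one, it could put false hot spots on the map. Changing the cleanup or temperature program would cost time to improve a separation that is already sufficient. I cannot name the earlier compound without a matching standard, but I am confident that they can measure BDE 100 without naming it.

I would keep the integration as planned, taking only the peak at the standard's retention time in each channel, where native and labeled forms coelute, and leaving the earlier peak out.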